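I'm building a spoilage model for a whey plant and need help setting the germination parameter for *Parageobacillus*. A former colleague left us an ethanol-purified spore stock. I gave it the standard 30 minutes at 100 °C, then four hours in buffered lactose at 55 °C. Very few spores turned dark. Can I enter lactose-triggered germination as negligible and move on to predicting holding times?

Leave that parameter unset, or you may overestimate acceptable holding times. Ethanol purification already activates these spores, and heating afterwards can push sugar germination down to 5% or below. Take an unheated aliquot, wash it four times in water and repeat the assay without boiling, including glucose and sugar-free controls. Alongside it, test fresh four-day spores that receive only water washes and heat. Base your buffer estimate on these singly activated samples. The evidence is narrow and does not cover foods, so check in whey before predicting plant behaviour.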